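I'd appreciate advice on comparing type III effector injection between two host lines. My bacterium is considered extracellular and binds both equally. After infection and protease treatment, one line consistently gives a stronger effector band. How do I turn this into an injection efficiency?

The natural first move is normalizing to cell-associated colonies, but that pools surface and internalized bacteria. Uptake can vary severalfold despite equal binding, and effector from internalized bacteria also escapes protease.

In matched infections, stain external bacteria, then fix, permeabilize, and stain all bacteria another color. Those with only the second color are internal. Count each population per cell and compare its between-line ratio with the band ratio. If the band follows internal counts, report more cell-associated effector accompanying more uptake. If uptake is similar or negligible, differing injection remains plausible.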